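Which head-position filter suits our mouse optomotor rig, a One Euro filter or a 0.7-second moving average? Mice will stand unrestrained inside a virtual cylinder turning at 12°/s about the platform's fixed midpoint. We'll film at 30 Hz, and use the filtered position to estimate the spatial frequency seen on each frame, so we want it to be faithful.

Best answer: Fast head tracking combined with a visual display can cause trouble when animal and display start responding to one another. In rigs where the cylinder follows the head, a sudden shift can alarm the mouse, probably by mimicking an approaching object, and its recoil causes another shift. Those rigs need sluggish recentering.

For that to happen, though, the position estimate has to move the picture. Your cylinder turns about a fixed point, so the mouse sees the same thing whichever filter you pick. A long average would merely blur real excursions.

Use the One Euro filter, tuned in the ordinary way to suppress jitter at rest while keeping up with quick movements.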